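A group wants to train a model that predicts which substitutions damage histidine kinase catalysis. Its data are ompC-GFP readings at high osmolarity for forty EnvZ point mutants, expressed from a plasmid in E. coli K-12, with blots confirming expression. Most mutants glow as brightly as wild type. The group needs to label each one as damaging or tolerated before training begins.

Suppose kinase activity a produces fluorescence F = Fmax × a/(K + a), where K gives half-maximal output. When a greatly exceeds K, F approaches Fmax, so large losses barely register. Replicates and blots cannot recover a, and the model would learn damaged enzymes as tolerated.

The labels therefore require direct measurement. Purify the variants, bright ones first, and follow autophosphorylation with [γ-32P]ATP. Initially, background-subtracted label per protein grows in proportion to a × time, so relative activity = mutant slope/wild-type slope. Assign "tolerated" only when this ratio is also normal, and withhold unassayed bright mutants from training.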